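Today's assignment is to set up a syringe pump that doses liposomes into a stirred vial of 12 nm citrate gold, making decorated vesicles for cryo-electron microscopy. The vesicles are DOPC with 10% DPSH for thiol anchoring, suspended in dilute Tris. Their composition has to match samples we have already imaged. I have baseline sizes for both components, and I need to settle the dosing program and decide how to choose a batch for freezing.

A pump can control delivery, but it cannot make repelling surfaces touch. The phosphate on DPSH gives my vesicles a negative charge, citrate gold is negative too, and dilute buffer screens them poorly. If I dose the stock as it stands, I should expect grids showing bare vesicles among loose particles. What matters most is making the membrane positive before it meets the gold.

Including about 25% cationic DOTAP by mass would be my first choice, but the composition is fixed. I will use temporary acidification.

1. I will measure zeta potential in the working Tris and save some untreated vesicles and gold for reference.
2. If the reading is negative, I will titrate the liposomes, at 9 mg/mL, with 1 M HCl until it turns positive. That may take a pH near 2. I must never acidify the gold alone, since it would aggregate within minutes.
3. I will program two 50 µL doses, three minutes apart, into 220 µL of stirring colloid at roughly 1 mM gold atoms.
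4. The vial will stir for two hours at room temperature.
5. I will dialyze overnight against cold Tris and confirm that the pH has recovered. The gold should stay attached once the acid is gone.
6. I will repeat at other ratios and keep the heaviest loading that does not aggregate.

A batch is worth freezing if light scattering shows a Z-average about 15–45 nm above the bare vesicles, polydispersity no higher than about 0.2, and no extra gold or aggregate peak. The fitted vesicle peak can creep upward without binding, and the final zeta potential tells me nothing on this route.

These figures rest on one gold size and two formulations containing 2% anionic fluorescent lipid, so mine may need adjusting. I will judge coverage from the images and run thiol-free vesicles before calling the link covalent.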